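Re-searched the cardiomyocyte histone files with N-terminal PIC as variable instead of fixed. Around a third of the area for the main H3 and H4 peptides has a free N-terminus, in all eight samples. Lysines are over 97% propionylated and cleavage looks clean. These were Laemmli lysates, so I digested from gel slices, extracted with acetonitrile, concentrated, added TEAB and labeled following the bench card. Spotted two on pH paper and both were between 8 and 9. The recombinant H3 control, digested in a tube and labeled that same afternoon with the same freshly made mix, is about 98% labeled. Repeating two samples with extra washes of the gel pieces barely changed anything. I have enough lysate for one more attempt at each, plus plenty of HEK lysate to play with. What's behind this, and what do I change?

Most likely your card gives the in-solution recipe, 1% PIC for 60 minutes, which under-labels gel extracts even with good reagent and pH. Concentrate the extract to below 3 µL, bring to 9 µL with water and add 1 µL of 1 M TEAB. In a fume hood, add 3 µL of fresh 5% (v/v) PIC in dry acetonitrile. Incubate for 90 minutes at 37 °C, then acidify with 8 µL of 1% TFA. Don't count on extra time alone.

Carryover may be consuming the PIC, though that's unproven. Your control clears the reagent, and the failed extra washes argue against Tris or glycine from the gel. Check whether the card uses ammonium bicarbonate for the trypsin. That buffer goes in after the washes and can survive concentration while giving a perfectly good pH. If so, switch to 50 mM TEAB for the final washes and digestion.

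The stronger recipe is a starting point, so test it on matched HEK slices in duplicate, digesting in either your current buffer or TEAB. Split each extract three ways: label one as usual, one with 5% PIC for 90 minutes, and one as usual after drying completely and twice redrying from 50 µL of water. Rescue by TEAB or redrying points to ammonium, while rescue only by the stronger recipe suggests a nonvolatile competitor or peptide load, since a lysate slice contains much more than histone. If labeling stays incomplete, label recombinant H3 digest in a blank gel extract. If the blank inhibits it, desalt before labeling, accepting some loss of short peptides, or precipitate the lysate and digest in solution.

Commit the cardiomyocyte lysates once HEK exceeds about 95% labeled area (a comparative index, since the forms ionize differently), and do all eight together, diluting the acetonitrile to about 2% before C18. Any leftover digest is worth drying and relabeling first, though that won't restore peptides already lost in cleanup. I wouldn't rely on the current H3K4 ratios, because the unlabeled forms are poorly and unevenly retained.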